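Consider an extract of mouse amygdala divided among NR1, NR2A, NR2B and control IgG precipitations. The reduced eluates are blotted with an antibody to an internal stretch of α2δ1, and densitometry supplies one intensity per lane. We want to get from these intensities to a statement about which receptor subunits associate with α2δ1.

Probe replicate blots of every eluate for the α2 N terminus and δ1. This follows because, before saturation,

signal − background ∝ amount recovered × fraction recognized.

That fraction may vary between partners' pools, possibly through glycosylation, though evidence is scant. Either factor can therefore produce zero, and the input, which mixes pools, cannot distinguish them. Separate epitopes are unlikely to fail together. Hence, association requires both added signals reproducibly above IgG, and a negative requires all probes blank despite good bait capture. Dividing internal by N-terminal signal cancels amount, so ratios differing between baits suggest unequal recognition.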